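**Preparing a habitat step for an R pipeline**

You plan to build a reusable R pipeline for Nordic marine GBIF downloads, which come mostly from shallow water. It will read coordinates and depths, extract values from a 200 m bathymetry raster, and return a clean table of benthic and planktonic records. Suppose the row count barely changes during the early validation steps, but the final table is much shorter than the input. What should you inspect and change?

**Where to look.** Inspect any `filter()` that compares record depth with raster depth. In pooled northern European data, about half the records with a depth are deeper than their pixel, while contour screening rejects very few. Silent deletion hides that loss.

**What to change.** First exclude rows deeper than 500 m located on that contour's shallow side. Replace the raster `filter()` with a `mutate()` that allows for reported depth accuracy and assigns planktonic, benthic or below-seafloor status. Keep below-seafloor rows flagged, omit them from habitat summaries, and log the two losses separately.

Results are not the same in every lab, so add a test for each download. Randomly sample rows with a depth, then count known bottom dwellers and other taxa before and after the raster condition. A steep drop in either means more than minor cleaning.

**Is this sure to work?** You can rely on it to show where rows are lost and to preserve pixel failures. It won't recover them for the split or reveal which are wrong. Make flagging the default, and print both counts on every run.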